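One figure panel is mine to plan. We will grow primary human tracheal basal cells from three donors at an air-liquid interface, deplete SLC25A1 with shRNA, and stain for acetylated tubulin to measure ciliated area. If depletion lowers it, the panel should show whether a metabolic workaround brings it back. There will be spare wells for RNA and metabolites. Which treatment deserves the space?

Total acetyl-CoA doesn't track rescue in these cultures. ACSS2 drives it up in basal cells, yet overexpressing ACSS2 with acetate leaves the knockdown even less ciliated. So I'll replace the missing citrate directly.

I'll express SLC13A5, since the cells have scarcely any of this surface transporter, and feed them citrate. The metabolite wells will confirm that intracellular citrate increases. At three weeks I'll compare ciliated area and FOXJ1 mRNA against scramble, untreated knockdown and transporter-only wells, expecting a partial return that requires both additions. SLC13A5 plus citrate gets the panel.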